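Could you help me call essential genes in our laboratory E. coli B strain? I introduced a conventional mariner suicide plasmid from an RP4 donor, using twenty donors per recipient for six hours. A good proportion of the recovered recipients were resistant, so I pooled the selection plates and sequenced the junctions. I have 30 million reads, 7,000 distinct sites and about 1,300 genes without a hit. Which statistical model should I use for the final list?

Each site in your data comes from a cell that both acquired an insertion and survived mating. Conventional suicide plasmids lack entry exclusion, so surplus donors can engage a recipient repeatedly and kill it. The resistant proportion hides this lethal zygosis. With only 7,000 sites, many dispensable genes will be empty by chance, so I would rebuild before modelling.

1. Put RP4 trbK inside the transposon, with expression signals active in your strain, so that recipients limit further mating. Protect the plasmid from any recipient restriction or CRISPR system.
2. Mate the old and new plasmids at 1:1, 10:1 and 20:1 in triplicate, fixing recipient input and duration.
3. Counterselect donors, count total and resistant recipients, and divide the totals by a donor-free control. A survival drop that trbK reverses identifies the problem.
4. Use the condition giving the most mutants per mating. Protection above 10:1 is uncertain, so lower the ratio if losses remain.

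Retained trbK may affect fitness, so also test backbone placement, where protection is unproven. Call essential genes once unique sites are dense enough that chance gaps are rare.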